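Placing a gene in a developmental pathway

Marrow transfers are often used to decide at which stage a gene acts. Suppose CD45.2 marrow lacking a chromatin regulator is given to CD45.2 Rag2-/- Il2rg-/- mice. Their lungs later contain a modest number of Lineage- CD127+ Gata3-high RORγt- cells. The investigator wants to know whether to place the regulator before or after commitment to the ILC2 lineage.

Staging the defect requires knowing whose cells these are. Although described as ILC-deficient, the recipient strain can harbor immature lung cells with exactly this phenotype. A graft that produces no ILCs may therefore appear to have passed commitment. The evidence comes from descriptive cytometry of unirradiated lungs, and not all laboratories see the population, so each colony needs testing.

Stain three groups together, all conditioned alike: mutant recipients, wild-type recipients and mice given no marrow. Verify engraftment through donor B or T cells. Because the residual host cells lack ST2 and CD25, add both markers to the ILC2 definition. The resulting gate should be nearly vacant without marrow and well filled with wild-type marrow. Compare cells per lung as well as percentages.

A clear excess of ST2+ CD25+ cells over background indicates that mutant marrow can generate ILC2s. Gata3-high cells without those markers may be host cells, stalled donor cells, or donor cells with altered marker expression. Assign no stage until a donor label or genotyping of sorted cells establishes their source.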